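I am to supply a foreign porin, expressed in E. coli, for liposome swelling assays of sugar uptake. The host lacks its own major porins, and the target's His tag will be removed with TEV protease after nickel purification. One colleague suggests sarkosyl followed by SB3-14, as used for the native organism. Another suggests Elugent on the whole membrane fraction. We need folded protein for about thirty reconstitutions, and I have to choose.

Stray host channels would be most people's first concern, but the deletion strain takes away the main ones. The choice really turns on whether to clean the material before extracting it. A preliminary treatment can alter what the next reagent is able to recover, so a cleaner intermediate may yield less product, and experience with another source won't tell me.

The first suggestion puts sarkosyl in that position. It can leave a porin made in E. coli insoluble in SB3-14, which extracts the same porin from untreated membranes, and this can happen when sarkosyl is harmless in the native host. I only know of it for one porin, and the cause hasn't been established. Still, I could end up with too little for the liposomes and conclude that E. coli can't assemble the channel. That route has a separate drawback, which is that SB3-14 can inactivate TEV.

I'll plan on the second suggestion and confirm it on small portions, using both detergents with and without sarkosyl. Equivalent amounts of the wash, supernatants and pellets go on one blot, and each detergent gets a trial digest. If Elugent passes, I'll extract total membranes in 5% overnight at 4 °C, clear at 100,000 × g for an hour, and dilute to 1.25% for nickel binding. After washing and eluting in 0.25%, I'll cleave, pass over nickel again, and exchange by gel filtration into a detergent suited to reconstitution. Only then will I judge folding, from oligomeric state and unheated versus boiled gel mobility.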